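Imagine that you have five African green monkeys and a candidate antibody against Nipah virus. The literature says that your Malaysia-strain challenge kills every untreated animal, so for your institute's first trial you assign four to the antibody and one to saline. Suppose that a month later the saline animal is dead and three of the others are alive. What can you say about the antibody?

Such numbers can arise from chance alone. Some untreated monkeys of this species survive this infection, and a report of uniform lethality can rest on one comparable animal. If half survive naturally, your saline monkey dies in half of all trials, while a worthless antibody appears to save about two of four. So you haven't shown protection.

Without a long local run of untreated deaths, expect survivors among your controls. Calculate power over plausible survival rates, enroll that many concurrent controls, and judge the antibody by the gap between groups.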